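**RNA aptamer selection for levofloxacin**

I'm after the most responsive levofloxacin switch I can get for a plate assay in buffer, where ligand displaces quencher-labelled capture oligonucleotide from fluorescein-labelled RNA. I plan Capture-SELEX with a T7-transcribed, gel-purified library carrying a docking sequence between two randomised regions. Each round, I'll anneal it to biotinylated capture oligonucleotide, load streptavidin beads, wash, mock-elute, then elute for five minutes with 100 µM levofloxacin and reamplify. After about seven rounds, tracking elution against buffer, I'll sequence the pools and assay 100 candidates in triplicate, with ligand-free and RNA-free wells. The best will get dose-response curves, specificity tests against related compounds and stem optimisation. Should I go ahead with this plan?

The selection rewards RNA that leaves the capture oligonucleotide, and the plate assay lights up when RNA leaves a quencher-bearing version of it. We are therefore selecting for essentially the behaviour we want, and the question is what else could produce release or brightness.

Weakly docked sequences will fall off the beads without ligand. The washes and mock elution deplete these, and tracking elution against buffer tells us whether ligand-dependent release is emerging. If the pool held no real switches, the two elutions would stay similar. Any leaky candidates that persisted would be bright in ligand-free wells.

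Levofloxacin is itself fluorescent, which could look like switching. However, it absorbs mainly in the ultraviolet and very little near 490 nm, where we excite fluorescein, so both direct emission and inner filtering should be small. The RNA-free wells would expose any remaining contribution. It also binds magnesium, but 100 µM ligand can remove only a small share of the millimolar magnesium in a usual selection buffer. That concentration is likewise unlikely to shift buffered pH enough to alter fluorescein. A general effect on the dye or duplex would tend to appear across unrelated candidates, and the dose-response and specificity tests would help distinguish it from recognition.

Could we miss the most responsive switch? Eluting at 100 µM admits moderate binders, and abundance after amplification is an imperfect guide to performance. But harsher selection risks losing rare switches early, and the tightest binder need not give the largest signal change. The five-minute elution favours prompt release, while screening 100 candidates and optimising stems addresses responsiveness directly. That screen also catches sequences spoiled by labelling or dependent on beads.

I would go ahead as planned. No selection guarantees a good aptamer, but I am fairly confident that the risk of being misled here is low and that the existing controls cover the plausible artefacts.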